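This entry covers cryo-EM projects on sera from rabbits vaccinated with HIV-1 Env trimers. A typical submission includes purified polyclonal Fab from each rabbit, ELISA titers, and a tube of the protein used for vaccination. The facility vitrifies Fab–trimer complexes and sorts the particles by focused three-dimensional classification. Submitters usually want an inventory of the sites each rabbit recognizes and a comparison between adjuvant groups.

1. Request a related, stable, native-like trimer that was never injected. The vaccine trimer alone can miss responses, notably on conserved gp41 surfaces, and classification cannot recover Fabs missing from the imaged particles.
2. Confirm serum binding by ELISA, because a probe without cross-reactivity adds little.
3. Divide every rabbit's Fab between the vaccine trimer and the related one. Incubate, purify and freeze them separately, so each density belongs to a known probe.
4. Match conditions and particle counts between groups, since unequal sampling can imitate a vaccine effect.
5. Log epitopes and disassembly for each probe, then merge each rabbit's epitope lists. Either probe can miss sites, and the related one may lose strain-specific gp120 responses.
6. Compare adjuvants per probe and on the merged lists, because apparent differences may reflect detectability.
7. Label blanks "not detected with these probes," and test important ones by epitope-mutant binding. Support for this practice is limited and comes from negative stain, so repeat the vaccine-trimer complex to see whether resampling alone finds the additional sites.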